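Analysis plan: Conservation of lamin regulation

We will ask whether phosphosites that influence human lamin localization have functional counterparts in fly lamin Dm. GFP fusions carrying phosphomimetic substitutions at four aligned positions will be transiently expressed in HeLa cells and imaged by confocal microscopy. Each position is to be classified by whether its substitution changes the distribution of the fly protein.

The distribution in each image reflects both the substitution and targeting by the CaaX farnesylation motif. For at least one fly lamin phosphomimetic in human cells, the motif turns a predominantly cytoplasmic protein into a mainly nuclear one. Scoring only for rims could thus make a conserved site seem inactive.

Wild type and all four mutants will be expressed with working and disabled CaaX in the same line. We will record rim signal and classify about 200 cells per construct at 24 and 48 h as nuclear, cytoplasmic or mixed, requiring at least 75% of signal for either single compartment. Loss of bright cells will be noted.

Because disabling CaaX weakens rim targeting, each mutant will be compared with its own background's wild type at similar expression. A gap confined to, or much larger in, the disabled background will be reported as CaaX-dependent masking, with both forms retained. Otherwise, work will continue with intact protein. We will assign "no detected effect" only to positions that match wild type in both backgrounds.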